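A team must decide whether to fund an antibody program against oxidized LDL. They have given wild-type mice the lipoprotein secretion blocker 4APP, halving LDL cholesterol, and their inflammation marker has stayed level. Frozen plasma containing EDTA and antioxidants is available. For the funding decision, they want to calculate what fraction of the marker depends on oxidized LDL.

Let L be LDL concentration and q be oxidation per particle, both relative to vehicle. Summing over particles gives exposure X ≈ Lq. Assuming a linear response and no other drug effects, a dependent fraction f produces a fractional marker decline d = f(1 − X).

Using cholesterol as X assumes q = 1. Yet q can approach 2 when L = 0.5, giving X ≈ 1 and d ≈ 0 for any f.

This offset is thinly documented, so measure X by oxidized LDL immunoassay on equal plasma volumes. Calculate f = d/(1 − X) only if X is convincingly below 1. Otherwise, suppress oxidation too and repeat before deciding.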